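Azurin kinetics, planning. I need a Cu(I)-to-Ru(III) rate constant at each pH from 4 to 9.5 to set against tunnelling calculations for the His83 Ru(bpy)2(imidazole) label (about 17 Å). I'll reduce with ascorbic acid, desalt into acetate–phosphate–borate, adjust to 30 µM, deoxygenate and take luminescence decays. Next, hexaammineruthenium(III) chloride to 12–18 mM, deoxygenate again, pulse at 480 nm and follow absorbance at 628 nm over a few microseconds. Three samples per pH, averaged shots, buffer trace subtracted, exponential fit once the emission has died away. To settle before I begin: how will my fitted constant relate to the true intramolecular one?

The pulse excites the Ru(II) label, and hexaammineruthenium(III) removes an electron to leave Ru(III). Cu(I) then reduces that Ru(III) through the protein, and the resulting Cu(II) absorbs at 628 nm. I expect a rate of roughly 10⁶ s⁻¹, so the rise should take about a microsecond.

Could so much quencher enter the fitted rate? It governs how quickly and how efficiently Ru(III) forms, but the excited state lasts roughly 100 ns or less, and I fit after it has gone. The oxidised quencher cannot reduce Ru(III). Reduced quencher can, but the flash makes only a few micromolar, so even at 10⁹ M⁻¹ s⁻¹ it contributes just a few thousand per second, under about 1% of the expected rate. Its reduction of Cu(II) is likewise far too slow for my window. Varying quencher from 12 to 18 mM should therefore mainly change the amplitude.

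My fitted constant should equal the intramolecular Cu(I)-to-Ru(III) constant within experimental error at each pH, and I can compare it directly with the tunnelling calculations.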